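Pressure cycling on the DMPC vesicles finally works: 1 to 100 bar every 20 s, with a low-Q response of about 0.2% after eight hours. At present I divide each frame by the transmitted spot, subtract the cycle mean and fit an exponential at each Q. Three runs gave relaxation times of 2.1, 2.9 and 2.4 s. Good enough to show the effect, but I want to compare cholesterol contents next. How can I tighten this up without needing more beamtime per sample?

The biggest gain will probably come from fitting all Q together with one relaxation time, and from no longer dividing each frame by the transmitted spot. The spot's noise and any detector artefacts enter every Q bin together, where they can mimic a relaxation. You can test both changes on your three existing runs.

- Normalize to the monitor, or to live time if the beam is steady, and use one average transmission per run. If the spot shows a pressure step that matches the transmission change expected from compression, apply it as a smooth correction tied to the pressure trace.
- Give each Q its own amplitude and baseline, with counting-error weights. Fit the baseline instead of subtracting the mean, and use the periodic solution so that incomplete recovery is allowed for.
- Include a term that follows the measured pressure directly. Water compresses by about 0.45% at 100 bar, so the immediate contrast change can rival your signal and bias the exponential.
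- Fit both pressure directions together if their separate times agree, and get errors by resampling blocks of about 15 minutes. Your runs currently give 2.5 s with a standard error of about 0.25 s.

For the next beamtime, open the collimation as far as the count rate allows and use one detector setting covering the responsive Q range. Hold each pressure for about 10 s, or four relaxation times, so if you now hold for 20 s you can double the number of steps. A larger jump also helps, since doubling the signal is worth four times the counting, provided the relaxation time stays the same.

If the detector is multiwire, minimize leakage past the beamstop and run one solvent blank for the series, with identical cycling, framing and geometry and comparable statistics. Some have their own frame-locked modulation approaching 0.1% per pixel, which can spread from bright spots along the wires into low Q and survives subtracting the mean. Subtract the blank's time-dependent part on a common scale, unless it is negligible.

Before comparing compositions, rule out thermal relaxation. Each jump warms the water by roughly 0.1 to 0.2 K, which decays over seconds in a millimetre-scale cell. Check offline with a fine thermocouple, or see whether the time changes with path length. Also keep vesicle size and distance from the melting transition comparable, because 100 bar raises that transition by about 2 K and cholesterol broadens it.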